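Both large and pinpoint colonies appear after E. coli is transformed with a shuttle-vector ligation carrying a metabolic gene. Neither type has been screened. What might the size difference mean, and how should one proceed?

The likeliest explanation is that the large colonies carry empty or rearranged vector, while the pinpoint ones carry an insert that slows growth. Promoters intended for another host are often active in E. coli, and metabolic enzymes can be a burden even on rich medium, perhaps especially if they lack feedback control. With ampicillin, however, tiny colonies clustered around large ones are probably plasmid-free satellites.

Screen both types before changing anything. Patch about eight of each onto fresh selective agar at 30 °C, allowing up to two days, and run colony PCR across the cloning site with empty vector as a control. Satellites will not regrow. A vector-only ligation giving similar numbers of large colonies also points to background.

If the large colonies contain the insert, sequence it with its promoter, since fast growth can reflect an inactivating mutation. If it is intact, use them. If only the small ones are positive, keep them at 25 to 30 °C, miniprep and freeze them from the first culture, and recheck every larger prep, because faster-growing mutants readily take over.

Should neither type give an intact clone, try a lower-copy vector or a tightly repressed promoter, or transform the desalted ligation directly into the final host if its efficiency allows. Verify those transformants by PCR and amplicon sequencing, since returning a toxic plasmid to E. coli would select against it again. For satellites, switch to fresh plates with 100 µg/ml carbenicillin and pick at about 16 hours.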